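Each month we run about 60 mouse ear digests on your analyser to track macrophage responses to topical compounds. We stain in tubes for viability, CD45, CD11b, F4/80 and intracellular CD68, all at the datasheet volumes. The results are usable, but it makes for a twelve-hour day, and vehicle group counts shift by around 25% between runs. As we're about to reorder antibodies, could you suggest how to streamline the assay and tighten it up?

I'd move to 96-well plates, drop CD68 and titrate the remaining antibodies before ordering. CD68 adds little to routine macrophage counting and costs you the permeabilisation steps. Surface CD64 is a better partner for F4/80, which also stains eosinophils and Langerhans cells. Add Ly6G (clone 1A8, as Gr-1 also binds Ly6C) and Ly6C to the order. In inflamed skin, Ly6G+ cells can carry both F4/80 and CD68, so your panel may count them as macrophages. Gate them separately first, then use Ly6C to distinguish monocytes. Compare old and new panels on split digests for one run, including treated ears to see whether this matters for your compounds.

Titrate five or six twofold dilutions on digested ear, as many antibodies work at a quarter of the datasheet amount or less. Stain with fixable viability dye in protein-free PBS, Fc block, then add 50 µl of master mix for 25 minutes at 4°C. Wash with a multichannel, spinning at 400 g for three to five minutes. Use a plate loader if available, or fix in 2% formaldehyde for 15 minutes, wash and acquire next morning.

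The drift most likely comes from digestion and cell recovery. Standardise ear area with a punch, keep the enzyme lot and digestion time constant, and add counting beads to report cells per punch. Spread treatments across processing batches and express results relative to each run's vehicle group.

To locate any remaining variation, include a frozen aliquot of one pooled digest each month. If that holds steady while vehicles shift, look at the digestion or the mice.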